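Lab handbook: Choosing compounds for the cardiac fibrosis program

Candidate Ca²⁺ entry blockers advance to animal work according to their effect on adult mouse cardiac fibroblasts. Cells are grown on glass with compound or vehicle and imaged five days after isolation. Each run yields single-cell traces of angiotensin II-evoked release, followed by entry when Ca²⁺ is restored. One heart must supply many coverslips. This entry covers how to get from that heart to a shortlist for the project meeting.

The natural first move is to spread the cells thinly over many coverslips and rank compounds by percent inhibition. However, sparse fibroblasts turn myofibroblast-like by day five, with reduced release and little or no entry left to block. A compound that merely slows growth could also pass for a blocker. The shortlist therefore depends on keeping every group above about 300 cells/mm² locally.

1. Pre-plate the non-myocyte fraction in a 25 cm² flask with 10% serum. Change the medium at two hours to clear unattached material.
2. At 24 hours, trypsinize for about three minutes, wash, count, and adjust to 1,000 cells/µL, so that a tiny volume holds enough cells.
3. Deposit 10 µL on each dry coverslip, no more than about 6 mm across. This step matters most, because density is attached cells divided by wetted area, πd²/4 for diameter d. Doubling the width quarters the density.
4. Incubate for one to two hours with humidity to prevent drying, then gently add 1–2 mL of medium. Earlier flooding scatters unattached cells.
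5. Exchange serum for 0.01% bovine serum albumin at least 24 hours before imaging to reduce background stimulation.
6. Count nuclei per area and stain parallel coverslips for α-smooth muscle actin (α-SMA). Crowding cannot guarantee the phenotype, since TGF-β raises α-SMA and weakens responses even in dense cultures.
7. Record from small regions inside central cells, because the rim is sparse. Vehicle controls must show a brief peak with 100 nM angiotensin II in Ca²⁺-free solution, then a smaller, sustained rise in 2 mM Ca²⁺. If entry is absent, revisit density and α-SMA first.
8. Rank compounds only at matched density and culture age, so that growth effects do not decide the order.

The density target is approximate and thinly supported, and α-SMA only correlates with weak signaling. Run a density series when changing medium or substrate.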